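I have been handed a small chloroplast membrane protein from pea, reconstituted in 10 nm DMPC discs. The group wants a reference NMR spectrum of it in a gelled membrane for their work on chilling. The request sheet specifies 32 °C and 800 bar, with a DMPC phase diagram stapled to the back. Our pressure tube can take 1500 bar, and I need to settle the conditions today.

That diagram describes lipid with nothing embedded in it. Even one small protein can postpone gelation by 600–650 bar, much like 10 °C of warming, because so little of the disc lies far from its surface.

My estimate is therefore 60 × (32 − 25) + 600, or about 1000 bar. At 800 bar, my reference would probably be mostly fluid. Dropping to 27 °C puts the midpoint near 750 bar, with room on both sides.

That offset is borrowed from a single β-barrel, and mine could differ even in sign. I'll take proton spectra of loaded and empty discs at 100 bar intervals, waiting 15 minutes each time, and locate the acyl-chain intensity inflections. Real gelation should shift to higher pressure on warming and disappear in a low-melting unsaturated analog.

Then I'll record the reference well above the loaded-disc transition, watching for broadened or doubled methyl peaks. My caption will say that the outer lipids are gelled, since simulations suggest that the two shells nearest the protein remain disordered.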